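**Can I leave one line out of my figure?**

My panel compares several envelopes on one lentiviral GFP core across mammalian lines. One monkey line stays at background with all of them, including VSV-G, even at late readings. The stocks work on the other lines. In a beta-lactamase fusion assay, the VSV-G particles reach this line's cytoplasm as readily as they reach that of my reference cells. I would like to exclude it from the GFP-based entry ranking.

**Best answer**

Your fusion assay settles this, because it shows that VSV-G gets the core inside. Excluding a line is a mistake when the control fails only at its own entry step, leaving other envelopes free to work. Here the failure comes after fusion, and no other coat rescues the signal.

Leave the line out as planned, and note that this core does not report entry in it. Record the other envelopes as not assessable there, since their dark wells cannot reveal whether they entered.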